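A rule fitted to one class of things makes other classes seem more like it than they are. Earthworm testers wet artificial soil to about half its water holding capacity. That fraction can leave natural soil too dry, because finer pores grip water harder. The remedy is to match suction, which is what the worms experience.

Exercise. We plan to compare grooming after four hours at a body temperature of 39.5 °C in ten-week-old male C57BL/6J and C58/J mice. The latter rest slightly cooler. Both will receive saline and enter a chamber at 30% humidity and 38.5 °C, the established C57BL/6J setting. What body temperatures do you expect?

Solution. The plan fixes an outside quantity to obtain an inside one, using a conversion from a single group. Such conversions fail when another group differs in the property that links the two. Chamber temperature corresponds to the water percentage, body temperature to suction, and strain to soil type. The analogy cannot give the direction, but C58/J is known to overshoot, so the grooming comparison would involve unequal heat doses.

Expect about 39.5 °C in C57BL/6J and over 40 °C in C58/J, whose cool resting temperature is no guide. C58/J needs a chamber about five degrees lower. Start two or three transponder-implanted mice at 33.5 °C, read them every five minutes, and raise the setting by 0.5–1 °C only if they level off below target. Remove and cool any that reach 40.5 °C or show distress.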